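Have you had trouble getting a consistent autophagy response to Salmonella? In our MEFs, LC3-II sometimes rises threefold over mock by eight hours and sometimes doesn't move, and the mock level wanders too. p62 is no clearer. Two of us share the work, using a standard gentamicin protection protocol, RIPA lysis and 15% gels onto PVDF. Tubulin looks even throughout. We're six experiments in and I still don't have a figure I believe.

This assay is notoriously variable, and your wandering mock points first to culture handling. I'd check these in order:

- Medium changes alter mTOR activity and basal autophagy, and gentamicin protection involves several. Agree on seeding density, aim for 60 to 70% confluence, fix the time of the last feed, and give time-matched mocks every wash.
- Invasion depends on bacterial growth phase. Subculture 1:33 for about three hours, fix the MOI, and plate both the inoculum and one-hour intracellular bacteria.
- Eight hours may miss the response, since LC3 targeting of Salmonella usually peaks around one hour. LC3-II is also degraded, so include wells with 100 nM bafilomycin A1 for the final two hours of later time points.
- LC3 stores poorly and can transfer through membranes, which tubulin won't reveal. Use fresh lysates and 0.2 µm PVDF.

The quickest test is for both of you to infect side by side, sharing cells and inoculum, and harvest at one, four and eight hours onto shared gels. Include untouched wells. Differing mocks implicate handling, while matching mocks with differing bacterial counts implicate infection. If you agree, suspect day-to-day culture preparation.

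If blots remain noisy, score LC3-positive bacteria by microscopy at one hour, which works even when few cells are infected. I'd set p62 aside, because infection also induces its transcription.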